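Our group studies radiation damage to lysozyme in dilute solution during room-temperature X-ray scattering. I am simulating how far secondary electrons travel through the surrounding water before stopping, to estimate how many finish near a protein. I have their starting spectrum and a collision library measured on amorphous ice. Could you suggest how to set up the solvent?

Replace the library's elastic part. Ice values deflect electrons too little, so they stop too far away, especially below 20 eV, and scaling cannot cure the whole spectrum.

Use liquid-derived mean free paths, converted by σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and sample deflections from the accompanying (dσ/dΩ)sin θ.

This has not worked equally well everywhere, so run pure water before adding lysozyme. Compare it with photoinjection distances under 2.5 eV and with the radiolysis root-mean-square separation, about 7–8 nm for 8–14 eV electrons.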